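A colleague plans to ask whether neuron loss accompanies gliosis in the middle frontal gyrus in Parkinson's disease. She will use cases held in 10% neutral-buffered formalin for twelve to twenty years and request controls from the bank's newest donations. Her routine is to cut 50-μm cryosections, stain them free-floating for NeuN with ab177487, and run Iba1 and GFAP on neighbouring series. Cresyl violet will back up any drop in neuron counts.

This plan could produce convincing neuronal loss from storage alone. With citrate retrieval and a 1:5,000 dilution, rabbit monoclonal ab177487 performs well after a year in formalin but misses nearly all neurons from five years on. Mouse monoclonal Abcam ab104224 still reveals them in abundance at twenty. I recommend these revisions.

1. Make ab104224 the starting antibody, and request controls fixed as long as the cases, since its signal also fades somewhat.

2. Put sections in tubes of 10 mM sodium citrate with 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then cool them on ice.

3. Incubate in ab104224 at 1:5,000 for 18 hours at room temperature. Follow with biotinylated anti-mouse IgG, avidin-biotin complex and 10 minutes in glucose oxidase-nickel-DAB.

4. Pilot this before committing the cohort, because findings are mixed across labs. Stain adjacent sections of the longest-fixed blocks with each antibody and its appropriate secondary. Add briefly fixed tissue and sections without primary.

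5. Adopt ab104224 if it shows more neurons. Keep ab177487 if it shows abundant neurons at both durations and at least as many. Should both fail only in old blocks, try other antibodies, dilutions or retrieval. Should the briefly fixed tissue be blank too, troubleshoot the reagents. The pilot exposes failure, but neither explains it nor rules out partial fading.

6. Allow for storage in the other series. Iba1 declines by five years, whereas GFAP rises in some labs and could pass for gliosis. No single correction covers both. Cresyl violet fades too, so it can establish that neurons are present but cannot prove that they have died.

She should go ahead once she has duration-matched controls and an antibody that passes the pilot.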